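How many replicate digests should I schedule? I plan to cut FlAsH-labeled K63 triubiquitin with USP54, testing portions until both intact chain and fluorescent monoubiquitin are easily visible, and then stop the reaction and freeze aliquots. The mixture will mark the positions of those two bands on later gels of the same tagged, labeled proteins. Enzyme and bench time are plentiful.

A tag can shift a band, but your marker and samples carry the same one, so they will shift together.

The dye also shares a tube with an active enzyme, and a reporter in that position can alter the reaction that it reports. FlAsH does impair USP54, possibly by binding its thiols. Rate measurements therefore call for TAMRA–maleimide on a single proximal cysteine, checked against unlabeled chains.

For that slowing to mislead, though, you would have to infer something from how much was cut in a given time. You will stop when the bands are visible, and use only their positions. Monoubiquitin released slowly runs in the same place as monoubiquitin released quickly.

Schedule one batch with the chains that you have, since there is no quantity to average over replicates. Make enough for all the planned gels, stop it when both bands are clear, and freeze it in single-use portions.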